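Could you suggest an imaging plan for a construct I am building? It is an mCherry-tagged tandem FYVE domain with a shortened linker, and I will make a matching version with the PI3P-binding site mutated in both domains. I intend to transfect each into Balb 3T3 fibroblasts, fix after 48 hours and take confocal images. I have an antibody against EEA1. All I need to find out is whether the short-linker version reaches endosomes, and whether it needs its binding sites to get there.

A straightforward localization experiment will answer this. Your cells and timing did make me pause, because two days of 2xFYVE expression in Balb 3T3 fibroblasts eliminates the central recycling compartment. Rab11a scatters to the periphery and transferrin collects in enlarged probe-positive endosomes, although its release stays normal. Anyone using such a probe to follow cargo or describe recycling endosomes needs to image Rab11a and loaded transferrin against controls first. You are asking only whether the construct reaches endosomes, and that answer does not require an intact Rab11a compartment.

Here is how I would proceed.

1. Seed cells on coverslips and transfect parallel wells with equal amounts of the two plasmids. Include an untransfected coverslip to establish background fluorescence.

2. At 48 hours, fix with formaldehyde, permeabilize gently and stain EEA1, using a secondary antibody well separated from mCherry. Treat all coverslips alike.

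3. Collect confocal stacks with sequential excitation, keeping the settings the same for both constructs and avoiding saturated pixels.

4. Choose a few dozen cells per construct over a similar range of total fluorescence. Matching brightness matters because a strong cytosolic signal can conceal puncta.

5. With the file names masked, score each cell as punctate or diffuse, and measure mCherry intensity on EEA1-positive structures relative to the nearby cytosol.

6. Repeat with independent transfections, and summarize each transfection separately.

The comparison with the mutant carries most of the argument. Enrichment on EEA1-positive structures that disappears in the mutant would show that your variant reaches early endosomes and needs its binding sites to do so. If both proteins are diffuse, confirm by western blot that they are made at full length before concluding that targeting has failed.

Go ahead with the two constructs and the EEA1 stain at 48 hours, as you proposed.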